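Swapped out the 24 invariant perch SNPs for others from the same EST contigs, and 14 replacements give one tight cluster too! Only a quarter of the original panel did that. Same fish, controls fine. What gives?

Most likely the contigs themselves are the problem. Predicted SNPs on one contig often rest on the same few reads. If those reads are erroneous, misaligned or from a rare haplotype, the neighbours of an invariant SNP tend to be invariant too, so 58% against 25% is no great surprise.

Some contigs may instead merge paralogues. Differences between gene copies look like SNPs, but every fish has the same apparent genotype. The SNPs could also be common in the EST source population but absent from your fish, if you typed few or a distant stock.

Check where each cluster sits, for both rounds. A cluster in the heterozygote position points to two copies amplifying together. One in a homozygote position means a false or rare variant, or an assay reading just one copy. Then open the alignments and see whether the same reads carry both minor alleles. Many linked differences, or more than two haplotypes from one fish, indicate paralogues, while variants in just one or two reads or at read ends suggest errors. BLAST against a perch genome to check copy number. If everything looks sound, type a few source fish or Sanger sequence some amplicons.

Keep the other ten if they cluster properly, and take further replacements from fresh, single-copy contigs, preferably with at least three good reads per allele from different fish. Contigs whose assay simply failed are also worth retrying at another site, since that problem is usually local. About 20 working assays should fill the 14 gaps at your original rate, so order extra to cover failures. If a particular gene matters, sequence it in eight to twelve of your fish with copy-specific primers first.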